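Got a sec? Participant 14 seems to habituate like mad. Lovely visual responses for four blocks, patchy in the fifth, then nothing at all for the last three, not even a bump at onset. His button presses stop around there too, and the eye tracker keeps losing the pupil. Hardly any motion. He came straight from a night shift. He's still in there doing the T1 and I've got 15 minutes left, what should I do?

He's almost certainly fallen asleep. Habituation wouldn't stop his button presses or hide his pupil.

Let the T1 finish if it has only a minute or two left, otherwise stop it. Call him on the intercom and check that he's well and happy to continue. If he doesn't answer, go straight in, and follow your emergency procedure if he's hard to rouse or seems unwell.

Once he's awake, chat for a minute, have him wiggle his hands and feet, and get him to describe the screen and press each button, which also checks the kit. Turn up the bore fan and rerun the task straight away, ideally as two runs of four blocks with a chat between them. Watch his eye and responses, and stop if they go again. If he can't stay awake, finish the T1 if needed and rebook him after a proper night's sleep.

Log it now, and exclude blocks five to eight on the button and eye evidence. The first four are probably usable if his performance held up, though I'd leave this session out of any habituation analysis, since growing drowsiness looks just the same.

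Make sure he isn't driving himself home, and add night shifts to your booking questions.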